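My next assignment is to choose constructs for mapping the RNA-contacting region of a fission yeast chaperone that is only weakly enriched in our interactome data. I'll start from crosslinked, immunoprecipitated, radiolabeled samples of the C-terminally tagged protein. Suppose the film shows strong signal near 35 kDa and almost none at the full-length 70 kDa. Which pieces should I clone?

A rushed design would either drop the chaperone as contamination or assume that only a natural short form binds. Both could be wrong. Fragments made after lysis can carry most of the label, and full-length protein can bind RNA while labeling poorly.

First I need to assign the signal. I'll blot that same membrane for the tag and consider each band in turn, requiring label at or slightly above it that disappears without UV and without the tag. If nothing tag-reactive matches, I'll repurify under denaturing conditions to look for a passenger protein.

With a fast band, the decisive question is when it forms. Seeing it without UV won't answer that, because those cells get lysed too. I'll run cells broken directly in denaturant beside a lysate time course. If it accumulates, handling is the probable cause, and protease inhibitors or an N-terminal tag are worth trying. If it's present on direct lysis, it's a candidate subpopulation that needs identifying.

I'll keep full-length protein in the series either way, and order no truncations until that comparison is done.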